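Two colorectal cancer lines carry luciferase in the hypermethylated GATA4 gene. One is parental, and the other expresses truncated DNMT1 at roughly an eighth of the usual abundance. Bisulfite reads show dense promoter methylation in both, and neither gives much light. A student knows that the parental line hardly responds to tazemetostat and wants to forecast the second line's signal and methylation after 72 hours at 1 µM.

Start from what holds the promoter off. DNMT1 copies methylation, and it also helps recruit repressors such as EZH2 and HDAC1/2. Bisulfite reads measure only the first job. A dark baseline shows only that the remaining repression suffices in untreated cells.

Now suppose that scarce, truncated DNMT1 manages the copying but recruits poorly. The lines will look alike until a drug removes more repression, when the mutant will have much less in reserve. Equal methylation therefore does not justify borrowing the parental response. Since tazemetostat targets histone methylation, expression can also rise with DNA methylation untouched.

It follows that each line needs two separate measurements:

F = treated signal / vehicle signal

ΔM = treated methylated CpG fraction − vehicle methylated CpG fraction

For the mutant, forecast F of around ten or more and ΔM near zero. The same reasoning covers EED and class I HDAC inhibitors, whereas a DNMT1 inhibitor should give a larger F and negative ΔM.

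The recruitment premise is a hypothesis drawn from one allele in one background. Measure both quantities at GATA4, and test whether restoring full-length DNMT1 lowers F.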